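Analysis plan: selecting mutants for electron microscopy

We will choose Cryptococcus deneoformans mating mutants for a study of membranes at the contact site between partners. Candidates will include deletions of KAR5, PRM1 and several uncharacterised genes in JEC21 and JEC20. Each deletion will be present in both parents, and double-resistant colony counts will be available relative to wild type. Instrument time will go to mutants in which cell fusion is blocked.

Before any candidate is selected, its fusion will be scored directly by fluorescent mixing. One parent will express Nop1-GFP, and every batch of V8 crosses will include wild type. At 24 hours, approximately 100 pairs sharing a conjugation tube will be assessed per cross. The selection measure will be pairs with signal in both partners divided by pairs assessed, compared with the same-batch control.

Ranking by colonies would risk spending instrument time on contacts that fuse normally. In this background, KAR5 loss reduces colonies to about one third without appreciably reducing fusion among joined cells. PRM1 loss also gives few colonies, but causes a true membrane fusion defect. We will assume neither pattern for the uncharacterised genes.

Candidates with low counts and normal mixing will be recorded as having an unexplained reduction in colony yield. No survival estimate will be derived, because these measurements cannot distinguish fewer pairs from losses following fusion.

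Only candidates with mixing reproducibly below wild type will advance to electron microscopy.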